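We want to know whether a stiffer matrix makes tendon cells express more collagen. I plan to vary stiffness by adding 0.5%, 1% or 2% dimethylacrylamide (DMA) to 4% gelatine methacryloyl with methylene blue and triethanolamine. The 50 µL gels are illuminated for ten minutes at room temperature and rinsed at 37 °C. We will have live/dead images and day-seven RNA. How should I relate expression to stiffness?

First prevent DMA injury from masquerading as a stiffness response. A short cure can leave most DMA unreacted, and warm rinsing exposes cells when they are most vulnerable. Illuminate at 4 °C, give two ten-minute, 3 mL washes at that temperature, and renew the medium before warming.

Prechilling may stiffen gels, so time it identically and plot expression against newly measured stiffness. Because the evidence comes from one fibroblast line, verify that tendon cells tolerate cold. Interpret the RNA only if viability is comparable across formulations on days 1 and 7.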